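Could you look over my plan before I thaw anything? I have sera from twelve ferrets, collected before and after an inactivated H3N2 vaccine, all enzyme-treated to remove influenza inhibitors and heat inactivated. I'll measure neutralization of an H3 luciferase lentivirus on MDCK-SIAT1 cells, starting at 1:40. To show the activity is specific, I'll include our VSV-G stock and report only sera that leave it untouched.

That rule could exclude perfectly good samples, because ferret serum can block VSV-G nonspecifically even after receptor-destroying enzyme and heating.

Obtain a control bearing RdPro, a modified RD114 envelope. It has only limited support, so spend one run testing both controls with several paired bleeds on your cells, from 1:40 through the last dilution. Normalize each to its own no-serum wells after subtracting background. Adopt whichever holds near 100% with no dose response, and write your exclusion rule afterward. Validate again for any new species; for mice, you can begin with either.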